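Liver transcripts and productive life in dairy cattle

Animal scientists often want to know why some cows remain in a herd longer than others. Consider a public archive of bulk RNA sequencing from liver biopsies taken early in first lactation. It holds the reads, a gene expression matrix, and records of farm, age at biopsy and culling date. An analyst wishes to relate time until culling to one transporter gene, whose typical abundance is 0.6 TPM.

An expression value is produced by software that matches sequenced fragments to an annotated genome or transcriptome and decides what to do with ambiguous ones. For an abundant gene, a few disputed fragments matter little. For a rare transcript, they may make up much of the count, so two reasonable pipelines can put the same cows in quite different orders. Modeling only the archived matrix leaves this uncertainty invisible, and transforming its values cannot alter their order.

The remedy is to carry two quantifications through an identical survival analysis.

First, establish how the archived matrix was made, and generate another from the reads with a different standard pipeline. Nominate the primary version without consulting the culling records. Put both on a log scale, taking care not to log anything twice.

Second, match the versions by animal and biopsy, and exclude cows absent from either. Calculate Pearson and Spearman correlations for the transporter, together with the percentage of cows classed alike as above or below the median. A figure near 50% is no better than chance.

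Third, standardize each version across the matched cows as z = (x − mean)/SD. A log unit need not mean the same thing in two pipelines.

Fourth, fit a Cox model to each continuous z, holding the animals and covariates fixed. If farm breaks the proportional hazards assumption, stratify both fits by farm.

Finally, tabulate both hazard ratios per SD with their intervals, the agreement measures, and the pipeline and annotation releases. Estimates of similar sign and magnitude are robust to these processing choices. Where interpretations differ, the nominated estimate stands and is flagged as dependent on processing. Significance is never grounds for switching.

The procedure neither identifies the more accurate pipeline nor replaces confirmation in other herds. Its empirical support is narrow and drawn from human cancer, where correlations can fall to about 0.4. The second step shows whether a given cattle gene behaves similarly.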